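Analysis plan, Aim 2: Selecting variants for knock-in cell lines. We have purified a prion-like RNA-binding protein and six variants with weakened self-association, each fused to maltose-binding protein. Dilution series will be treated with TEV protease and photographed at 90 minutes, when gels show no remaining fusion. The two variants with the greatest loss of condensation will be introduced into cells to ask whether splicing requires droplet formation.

Selection will use later images, because the 90-minute ranking could commit us to variants that are merely slow. Weakly interacting prion-like proteins can remain clear for 10–12 hours after full cleavage, even at concentrations that eventually condense. We will therefore seal the wells upon adding protease, hold the temperature constant, and score all seven proteins at one time, at least 12 hours later. That wait may not suffice, so we will reimage at 24 hours and postpone selection if any threshold is still falling. Early clear wells will supply neither rankings nor lower bounds.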